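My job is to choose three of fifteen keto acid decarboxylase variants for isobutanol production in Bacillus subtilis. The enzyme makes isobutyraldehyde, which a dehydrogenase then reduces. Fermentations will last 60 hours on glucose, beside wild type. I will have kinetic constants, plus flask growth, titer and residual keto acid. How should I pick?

I am really setting how hard one step runs, and output can drop when a step overwhelms whatever comes next. Yeast gene arrays come to mind: they can gain fewer copies from two strong DNA nicks than from one strong and one moderate, possibly because repair fails.

My equivalent would be aldehyde swamping the dehydrogenase at fermenter flux and hurting the cells. Ranking by speed could then lose the best producer. That is only a suspicion in this pathway.

Since a much slower enzyme can look mediocre in flasks and still win, I will retain everything with normal growth and roughly wild-type titer, ignoring leftover substrate. Using the kinetics, I will take the slowest, the best flask producer and one in the largest activity gap, then check whether lower activity improves fermenter growth and conversion.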